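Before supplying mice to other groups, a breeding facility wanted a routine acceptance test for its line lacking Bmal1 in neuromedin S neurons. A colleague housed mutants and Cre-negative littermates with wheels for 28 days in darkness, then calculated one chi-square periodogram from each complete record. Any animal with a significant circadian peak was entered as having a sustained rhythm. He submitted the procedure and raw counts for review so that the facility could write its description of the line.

The recording is long enough, but the scoring cannot support the word "sustained." In this line, as in mice lacking Bmal1 in vasopressin neurons, wheel rhythms tend to fade in darkness even though weak home-cage rhythms usually persist. A mouse that runs rhythmically at first can produce a significant overall peak despite ending the month arrhythmic.

He should rescore each animal in two equal windows, such as days 1–10 and 19–28, and give the proportion rhythmic in each. Actograms will show when any loss occurred. A late failure counts only if the mouse was still running enough to assess and the littermates remain rhythmic over the same ten days.

The line description should name the assay and the days scored. For the next batch, he should log motion or temperature too, ideally including cages without wheels, since lost running rhythms do not establish that the central clock has stopped.

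Laboratories have not all seen the same pattern, and wheels have not been shown to cause the loss. The facility should confirm the behavior in its own stock.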